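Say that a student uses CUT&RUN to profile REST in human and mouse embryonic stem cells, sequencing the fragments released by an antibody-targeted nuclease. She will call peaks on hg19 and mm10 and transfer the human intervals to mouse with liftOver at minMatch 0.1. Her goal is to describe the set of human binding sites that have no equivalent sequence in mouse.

Question 1: Do her unmapped peaks define that set?

No. Whichever assay supplies the intervals, liftOver can miss some that a multispecies alignment places.

Question 2: How should she define it?

She should also query Ensembl EPO on matching assemblies, accepting one or more bases aligned to mouse bases, and retain only peaks failing both sources.

Question 3: How should she treat the additional placements?

They may include false matches, so she should test a few hundred failures and some successes, requiring 10% aligned in both. If many failures map with matching flanking genes and shared placements agree, she should accept the combined placements.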